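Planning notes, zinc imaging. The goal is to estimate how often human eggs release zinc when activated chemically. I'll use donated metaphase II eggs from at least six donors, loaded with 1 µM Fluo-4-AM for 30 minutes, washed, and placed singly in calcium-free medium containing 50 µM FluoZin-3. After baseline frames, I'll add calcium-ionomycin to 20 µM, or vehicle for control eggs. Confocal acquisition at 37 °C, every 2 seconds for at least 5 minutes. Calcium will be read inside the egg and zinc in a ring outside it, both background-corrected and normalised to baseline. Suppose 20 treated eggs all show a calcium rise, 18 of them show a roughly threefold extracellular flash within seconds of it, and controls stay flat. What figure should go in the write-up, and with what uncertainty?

The first consideration is that ionomycin bypasses sperm signalling. That would matter for a claim about fertilisation, but the stated goal is chemical activation, so the ionophore is the intended stimulus. It limits the scope of the estimate without biasing it.

A second question is whether the addition itself could produce the flash. The calcium salt supplies only about 20 µM calcium, to which FluoZin-3 responds very little, while contaminating zinc would brighten the whole field persistently and be largely removed by background correction. Ionomycin can transport zinc, but a brief local burst just after the calcium rise fits cortical vesicle exocytosis better than continuing leakage. Flat controls also argue against a pipetting artefact. None of these effects is likely to explain threefold flashes.

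Finally, eggs from one donor may behave alike, so twenty eggs may provide somewhat less information than twenty independent observations. This affects precision more than the estimate.

The write-up should state that 18 of 20 eggs, or 90%, showed detectable zinc release after 20 µM calcium-ionomycin, with an exact 95% binomial confidence interval of approximately 68 to 99%. All twenty showed a calcium rise, so all belong in the denominator. Per-donor and control counts should accompany the figure, noting that donor clustering could widen the interval.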